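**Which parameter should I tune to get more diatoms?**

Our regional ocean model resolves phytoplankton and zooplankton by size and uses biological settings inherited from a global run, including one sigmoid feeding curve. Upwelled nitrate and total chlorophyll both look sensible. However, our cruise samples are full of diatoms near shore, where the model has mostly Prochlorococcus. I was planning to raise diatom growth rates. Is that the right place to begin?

**Best answer**

Very different communities can produce the same total chlorophyll, so your match says little about grazing. A common sigmoid curve gives every grazer the same low-prey refuge. That probably shelters small cells, which already win at nutrient uptake, and even fast-growing diatoms can finish last. Make the refuge depend on grazer size before touching growth rates.

1. For each grazer, add up prey carbon weighted by size preference to get F.
2. Set T = a·V^0.27 mmol C/m³, with grazer volume V in µm³ and a = 0.012.
3. Take X = max(F − T, 0).
4. Replace the sigmoid with gmax·X/(X + k)·(1 − exp(−ΛX)), and divide this ingestion among prey. Here gmax is the maximum rate, k is the half-saturation constant and Λ = 1 m³/mmol C.

Also run a = 0.025, which favors larger plankton, and a uniform threshold as a control. Support comes from one untuned regional model, so choose using your own cross-shore group biomass, seasonal succession and zooplankton-to-phytoplankton carbon ratio. The very largest diatoms may still fail to persist.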